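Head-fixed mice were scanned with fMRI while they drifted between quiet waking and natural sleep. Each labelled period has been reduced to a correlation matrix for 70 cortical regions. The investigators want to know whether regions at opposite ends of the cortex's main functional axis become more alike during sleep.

Each matrix row is a region's connectivity profile. Diffusion map embedding places similar profiles close together, so the first gradient's range, maximum minus minimum, summarizes their separation. Any effect of sleep must survive two steps to reach that number.

The first is thresholding. The default 10% density leaves seven connections per region, discarding weaker ones that might change with sleep.

The second is the kernel. Profiles x and y have cosine similarity c = x·y/(‖x‖‖y‖). The default normalized angle, 1 − arccos(c)/π, turns 0 and 0.5 into 0.5 and 0.67, leaving a third of that gap.

This suggests keeping either more contrast or more connections. Prespecify cosine at 10% density, and also run normalized angle at 10%, 50% and 90%. Hold the diffusion parameter alpha at 0.5, since it matters little.

Because coordinates scale by λ/(1−λ), fragmented graphs with eigenvalues λ near one inflate range. If any graph fragments, raise density for every scan.

Compare states within each setting and report all standardized effects. Lost contrast remains an untested explanation, so check that the direction agrees across settings in these mice.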